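Subtracting urine from fluid intake is meant to measure rehydration after exercise. However, the difference also includes water lost in stool. Concentrated milk drinks can increase that loss, and so score better than they deserve.

Similarly, yeast researchers stain the protein RPA to gauge how far broken DNA ends are trimmed. RPA also forms clumps of unknown nature, even without trimming, so total brightness should read high. Both totals contain more than their names admit.

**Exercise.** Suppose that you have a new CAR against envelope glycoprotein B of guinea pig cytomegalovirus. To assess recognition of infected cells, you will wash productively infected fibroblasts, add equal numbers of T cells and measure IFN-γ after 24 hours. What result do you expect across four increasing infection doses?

**Solution.** Cytokine is also a pooled quantity, enlarged by anything that triggers the receptor. Released virions correspond to the stool water or the clumps, and become more plentiful with dose. IFN-γ will probably rise, but might do so even if the cells are barely recognised.

Free virions can activate a CAR against the mouse virus's glycoprotein B. For this receptor that remains a suspicion, but it prevents a rising curve from proving cell recognition. To settle it, incubate 50,000 T cells for 24 hours with purified virions alone, at zero and 0.5–8 infectious units per cell, and look for a response that irrelevant-CAR and non-transduced cells lack. Claim cell recognition only with surface staining and specific lysis.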